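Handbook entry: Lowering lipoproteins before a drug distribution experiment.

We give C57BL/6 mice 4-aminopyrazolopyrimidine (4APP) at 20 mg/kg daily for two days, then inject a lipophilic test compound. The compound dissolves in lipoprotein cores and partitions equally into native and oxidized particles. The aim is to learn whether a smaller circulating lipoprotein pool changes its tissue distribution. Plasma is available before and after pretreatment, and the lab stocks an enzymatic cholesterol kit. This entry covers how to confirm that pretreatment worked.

The compound enters native and oxidized particles equally, so the relevant quantity is the total lipoprotein pool. Cholesterol is a suitable check for that.

Cholesterol becomes misleading when 4APP is meant to remove oxidized LDL. The animal continues oxidizing the remaining particles, and a rise in oxidation per particle can cancel the fall in their number. Here an oxidized particle carries the compound just as a native one does, so oxidation cannot replace the lost capacity. Follow the ordinary procedure.

1. Randomize mice to 4APP or vehicle, matching for age and sex. Both affect plasma lipids, so the groups need to start alike.
2. Take a baseline sample, and keep feeding conditions and sampling times consistent. Record weight and condition daily, because poor intake or liver injury can alter drug handling independently.
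3. Sample again just before injecting the compound. This captures the pool that the compound will actually meet.
4. Measure total and LDL/VLDL cholesterol in duplicate, using equal plasma volumes and a standard curve. Put both groups on each plate so that plate differences cannot resemble a treatment effect.
5. Accept the pretreatment if cholesterol falls by more than assay imprecision and variation among vehicle animals can explain. Fix this cutoff before seeing the distribution data, to keep the decision unbiased.
6. Measure the compound in plasma and tissues at matched times, and compare the groups. Report cholesterol for each animal alongside these values, because the degree of lowering will vary.

There is no need for oxidized phospholipid assays or oxidase-deficient mice, since neither would change the decision in step 5.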